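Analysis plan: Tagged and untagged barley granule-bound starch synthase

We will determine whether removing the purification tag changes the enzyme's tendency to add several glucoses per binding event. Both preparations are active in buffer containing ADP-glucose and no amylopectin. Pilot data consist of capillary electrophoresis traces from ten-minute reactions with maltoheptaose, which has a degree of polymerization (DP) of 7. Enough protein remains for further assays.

Test both preparations on DP8, with maltotriose alongside. Barley synthase looks distributive on short chains but roughly triples its activity at DP8, so rapid re-extension of DP7's products can imitate processivity.

Measure each preparation's relative rates, k, across lengths at equal, subsaturating molarity. Model distributive growth of molar concentrations as dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Compare both time courses with it at equal glucose incorporation, before donor depletion. For DP8, extrapolate the multiply extended fraction of products to zero conversion. A positive intercept will count as indirect support for processivity.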